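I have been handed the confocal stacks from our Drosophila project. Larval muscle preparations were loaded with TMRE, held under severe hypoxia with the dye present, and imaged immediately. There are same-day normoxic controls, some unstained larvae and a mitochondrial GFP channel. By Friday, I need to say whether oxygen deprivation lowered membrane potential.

My first instinct is to average TMRE over each fiber, but that assumes all the fluorescence reports potential. In worm muscle, even wild type, hypoxia produces mitochondrial protein aggregates that TMRE stains as puncta. Averaging those in could hide depolarization.

I don't know that flies do this, so I'll look for puncta first and skip exclusion if there are none.

If they are there, removing them is the main job. I'll subtract the unstained background from individual in-focus slices and draw a generous mask from GFP, keeping dim mitochondria. Next I'll detect compact spots brighter than the adjoining mitochondrion, tuning against blinded annotations and freezing the settings for both groups. I'll grow each spot by one optical resolution width and cut it out.

Each larva gets the median of its remaining pixels, normalized to same-day controls. Puncta per field and excluded area get their own columns.

I could mistake polarized fragments for aggregates, so I'll ask about an aggregate reporter. I also want FCCP to collapse the retained signal. Since the bias is unmeasured, Friday's figure will show results with and without exclusion.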